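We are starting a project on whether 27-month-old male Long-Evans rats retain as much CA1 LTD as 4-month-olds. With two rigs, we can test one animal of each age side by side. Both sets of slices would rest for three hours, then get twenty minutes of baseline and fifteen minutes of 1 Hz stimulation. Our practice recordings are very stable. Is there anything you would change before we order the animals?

Yes, wait longer. Your trains would arrive while the ability to express LTD is still building, and it builds more slowly in old slices. Even side by side, they could show half the adult response or less and then nearly catch up two hours later. Stable recordings won't reveal this. Aim to stimulate 5–7 hours after each rat's dissection. Since that guidance has a narrow evidence base, first try a spread of delays and make sure further waiting adds no LTD at either age. Only then compare their capacities.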